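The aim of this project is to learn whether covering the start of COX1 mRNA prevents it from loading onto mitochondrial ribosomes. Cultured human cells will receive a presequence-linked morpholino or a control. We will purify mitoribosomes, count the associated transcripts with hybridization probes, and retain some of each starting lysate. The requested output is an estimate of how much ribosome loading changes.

Our primary measure will be the fold change in ribosome-bound COX1 mRNA divided by its fold change in input lysate. This matters because a blocking morpholino can cause fast, substantial COX1 mRNA loss in cells without cleaving it. Bound counts alone would mistake missing transcript for failed loading. If bound and input RNA both halved, for example, loading per transcript would be unchanged. Stable RNA in isolated mitochondria cannot justify omitting the input.

We will assess loading within the first few hours and verify the block by labeling newly synthesized proteins under emetine. Through 48 hours, we will assess selectivity using nuclear references, untargeted mitochondrial mRNAs and mitochondrial DNA copy number.

A morpholino binding near nucleotide 200 should preserve both translation and RNA, which we will verify. Thiamphenicol, alone and with the blocker, will probe the proposal that impaired translation drives depletion. Laboratories obtain decreases, increases or no change with ribosome inhibitors, and nobody knows why, so a negative drug result will not invalidate the morpholino effect.

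Depletion may not occur in our cells or with other transcripts. Every target will therefore receive its own measured input correction.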